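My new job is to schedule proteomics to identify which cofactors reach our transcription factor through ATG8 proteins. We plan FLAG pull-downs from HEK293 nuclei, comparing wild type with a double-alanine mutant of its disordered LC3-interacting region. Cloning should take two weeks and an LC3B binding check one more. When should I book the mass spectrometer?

This timetable lets one narrow check establish a total absence. Slight alterations often leave activity that shows up elsewhere. I remember that splice-site mutants can give a blank blot in one cell type and a band in another, possibly through residual splicing. My blank would be LC3B, while other ATG8s might still bring cofactors into the control sample. Those cofactors would cancel out, and I'd score them as ATG8-independent.

A double-alanine mutant can shed LC3B and still keep its function and most ATG8 partners. I don't know whether ours will, so I'll clone a core-plus-flank deletion, −1 through +8 from the aromatic residue, in the same fortnight. I'll allow extra time to test both against all six paralogs, and confirm the booking once a normally expressed, nuclear mutant shows strong loss of every wild-type ATG8 interaction.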